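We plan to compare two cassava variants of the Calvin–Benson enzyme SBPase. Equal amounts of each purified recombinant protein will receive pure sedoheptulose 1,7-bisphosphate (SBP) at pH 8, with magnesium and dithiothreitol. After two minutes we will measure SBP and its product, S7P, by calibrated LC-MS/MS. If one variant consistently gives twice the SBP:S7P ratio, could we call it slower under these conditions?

Best answer: You are treating a whole peak as substrate available to an enzyme. That overstates the substrate whenever the sample also holds material that registers identically but takes no part in the reaction. Cassava leaves appear to do so. About half their measured SBP stays unlabelled in ¹³CO₂, suggesting a separate pool or an indistinguishable compound, and making SBPase look more restrictive than it is.

Either explanation needs a second source of signal, however, and your tubes contain purified protein and pure substrate. There are no compartments to shelter SBP and no leaf metabolites to imitate it. Calculate the ratio from total amounts, and conclude that the variant leaving more substrate is slower in your assay.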